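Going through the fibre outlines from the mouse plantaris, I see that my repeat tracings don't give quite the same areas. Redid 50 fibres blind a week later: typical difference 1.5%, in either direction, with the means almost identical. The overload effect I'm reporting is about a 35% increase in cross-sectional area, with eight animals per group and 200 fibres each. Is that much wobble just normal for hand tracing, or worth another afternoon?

That is normal for hand tracing, and it isn't worth another afternoon. A 1.5% difference is tiny beside a 35% effect, and because it goes in both directions, it shrinks to roughly 0.1% in a mean of 200 fibres. Your uncertainty will come almost entirely from differences between mice, which retracing won't reduce.

Keep the original tracings and run the statistics on one mean per animal, so that n is eight per group. The repeat exercise has also earned you a useful methods sentence: "Blinded retracing of 50 fibres one week later gave a typical difference of 1.5%, with no appreciable shift in mean area." Just specify whether "typical" is the mean or median absolute difference.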